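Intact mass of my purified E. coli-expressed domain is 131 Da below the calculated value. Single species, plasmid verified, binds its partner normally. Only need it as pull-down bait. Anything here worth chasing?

No, that is almost certainly removal of the initiator methionine, which takes off 131 Da. E. coli methionine aminopeptidase does this routinely when the second residue is small, such as Ala, Gly, Ser, Pro, Thr, Val or Cys, and a single species means processing was essentially complete.

Glance at residue two, note the corrected mass and go ahead with your pull-downs.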